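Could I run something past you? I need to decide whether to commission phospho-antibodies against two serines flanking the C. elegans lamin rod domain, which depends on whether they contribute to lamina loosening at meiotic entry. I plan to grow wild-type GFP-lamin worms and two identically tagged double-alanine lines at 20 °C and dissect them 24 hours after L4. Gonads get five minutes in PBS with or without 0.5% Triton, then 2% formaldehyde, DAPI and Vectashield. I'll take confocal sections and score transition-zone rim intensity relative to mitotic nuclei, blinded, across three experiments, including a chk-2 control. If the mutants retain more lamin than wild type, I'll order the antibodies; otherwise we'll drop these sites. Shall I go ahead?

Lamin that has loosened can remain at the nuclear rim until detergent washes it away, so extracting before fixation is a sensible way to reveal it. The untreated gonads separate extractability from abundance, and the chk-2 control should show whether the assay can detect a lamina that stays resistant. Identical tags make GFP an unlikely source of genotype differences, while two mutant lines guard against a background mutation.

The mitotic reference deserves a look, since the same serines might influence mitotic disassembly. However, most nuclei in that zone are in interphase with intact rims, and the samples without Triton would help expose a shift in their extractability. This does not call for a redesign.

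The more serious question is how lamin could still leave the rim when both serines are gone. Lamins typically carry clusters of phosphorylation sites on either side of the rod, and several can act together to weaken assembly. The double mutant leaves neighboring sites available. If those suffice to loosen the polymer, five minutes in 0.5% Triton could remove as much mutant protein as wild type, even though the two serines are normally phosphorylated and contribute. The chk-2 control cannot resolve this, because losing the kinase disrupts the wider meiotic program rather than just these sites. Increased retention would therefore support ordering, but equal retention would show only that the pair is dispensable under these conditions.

What else should change if these serines weaken assembly? Although much loosened lamin stays at the rim, weaker binding should also let some move into the nuclear interior. Detergent washes that pool away and may strip a partly loosened lamina as thoroughly as a fully loosened one. The untreated gonads preserve the balance between the two pools, so they could reveal a partial defect that extraction hides. Rim intensity alone would use them poorly, because it mixes distribution with abundance. Whether this pair alters the balance is uncertain, but finding out needs no new strains.

Run the experiment, but do not drop the sites on extraction alone. In the untreated gonads, also measure background-subtracted rim and interior intensities in single equatorial sections, since projections mix them. For each gonad, divide the transition-zone rim-to-interior ratio by the mitotic ratio. If wild type falls below 1 while both mutant lines stay clearly closer to 1, the sites contribute and the antibodies are justified, even with normal extraction. Shelve the order only if neither measurement differs from wild type.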